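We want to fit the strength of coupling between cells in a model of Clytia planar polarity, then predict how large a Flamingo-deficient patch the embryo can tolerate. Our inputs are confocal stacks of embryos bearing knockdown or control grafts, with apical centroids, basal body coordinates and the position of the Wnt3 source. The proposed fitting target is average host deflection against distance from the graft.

Begin with what generates an angle. Each centroid-to-basal-body offset gives θ = atan2(Δy, Δx), with offsets below 1 µm counted separately as unpolarised. That direction reflects Wnt3, neighbouring cells and any competing pole. An incompletely integrated graft can supply an aboral pole without knockdown, and neighbours relay its influence far away.

If a fraction f of grafts integrates poorly, the mean polarity vector at a given position is

m = (1 − f) × m(flush) + f × m(poor).

Only m(flush) isolates Flamingo loss. Fitting m absorbs surgical effects into the coupling constant and distorts the predicted patch size. Subtracting controls is insufficient because f may depend on treatment.

Integration must therefore be classified independently of angles. In uncompressed three-dimensional actin images, flag protrusions, rosettes and smooth borders surrounded by elongated cells. Report f per treatment and fit only unflagged embryos, each as one replicate.

Keep sectors separate, since knockdown reverses aboral neighbours while sparing oral and lateral ones. Include source distance, since nearby Wnt3 masks reversal. These expectations have slender support, so test predictions in flat, blastomere-injected mosaics.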